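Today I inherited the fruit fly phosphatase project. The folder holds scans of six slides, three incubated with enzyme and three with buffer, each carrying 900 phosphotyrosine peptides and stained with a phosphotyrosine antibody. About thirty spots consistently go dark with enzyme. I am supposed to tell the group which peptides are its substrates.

I need to see product in solution before I name anything. A dark spot only tells me that less antibody bound, and enzyme parked on the peptide could cause that in all three replicates. I'll take soluble top hits, a random non-hit and a known substrate, stop timed reactions with 1% trifluoroacetic acid, and quantify both forms by HPLC. Real hits should convert while the non-hit stays intact.

Does the darkening even require catalysis? I'll run an inactive mutant at matching concentration and compare 1 − (treated/buffer) across well-stained spots. Any overlap needs a closer look, because a cysteine mutant might trap substrates. Adding 100 µM orthovanadate or 600 µM free phosphopeptide should protect the signal, but either might just keep the enzyme from binding.

So I also need an anti-enzyme stain, plus stripped enzyme and buffer slides. They get 6 M then 3 M urea, 20 minutes each, and water before phosphotyrosine staining. Returning signal would mean masking.

Meanwhile, I'll tell the group that we have thirty candidates.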